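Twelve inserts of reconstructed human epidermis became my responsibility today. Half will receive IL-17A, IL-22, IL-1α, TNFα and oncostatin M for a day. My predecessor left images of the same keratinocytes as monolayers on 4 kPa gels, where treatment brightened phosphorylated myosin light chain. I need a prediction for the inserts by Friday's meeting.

I will predict a fall. The gel result is tempting, but these cytokines raise monolayer myosin phosphorylation on soft and stiff substrates alike, while they can lower it in stratified tissue by 24 hours. I still expect disrupted junctions and nuclear YAP, neither of which implies more phosphorylation. I will stain the Ser19 and Thr18/Ser19 forms, subtract background, divide treated by control intensity within each model, and look for fragmented suprabasal outlines. Support for this reversal comes mostly from one cell line, so I will confirm it in independent cultures.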